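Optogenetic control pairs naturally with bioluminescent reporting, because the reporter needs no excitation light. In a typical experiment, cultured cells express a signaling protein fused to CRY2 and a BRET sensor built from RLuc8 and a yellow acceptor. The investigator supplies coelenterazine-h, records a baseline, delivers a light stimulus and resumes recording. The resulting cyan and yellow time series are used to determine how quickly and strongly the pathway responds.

Stimulate CRY2 away from its absorption peak, using one pulse of about 100 ms at 490 nm through a filter that excludes 440 nm. Begin near 55 µW/cm², then adjust to the smallest dose that reliably relocates a red-tagged CRY2 fusion. Use that tag for focusing too.

Matching the peak near 450 nm seems more efficient, but a few seconds of light around 440 nm reversibly dims the luciferase reaction. Division does not cancel the loss, because cyan suffers more than yellow. For fractional losses c and y, respectively, the ratio changes by the factor (1 − y)/(1 − c). The result resembles sensor activation, starts at the stimulus and lasts up to about two minutes.

Since true BRET increases also reduce cyan, the trace alone cannot settle the matter. Apply the same pulse to cells containing sensor and substrate but no CRY2, and require a flat ratio. Support for these settings is narrow and comes from HeLa cells, so repeat this check whenever the cells, luciferase, substrate or photoreceptor change.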